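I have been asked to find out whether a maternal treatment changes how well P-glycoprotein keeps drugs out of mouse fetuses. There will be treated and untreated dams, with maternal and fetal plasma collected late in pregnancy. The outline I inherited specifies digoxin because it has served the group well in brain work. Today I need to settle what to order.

What catches my eye is that digoxin's credentials come from brain. In mouse placenta, P-gp lies between two syncytial layers, and narrow, poorly permeable drugs seem to slip past it through connecting gap junctions. Digoxin could stay nearly flat despite a real loss of activity. I'll order paclitaxel, which is bulky and lipophilic, and infuse it to a plateau. I'll measure binding by equilibrium dialysis in each group, then multiply fetal/maternal concentration by fetal/maternal unbound fraction. Since the shortcut remains unproven, I'll check responsiveness with an inhibitor.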